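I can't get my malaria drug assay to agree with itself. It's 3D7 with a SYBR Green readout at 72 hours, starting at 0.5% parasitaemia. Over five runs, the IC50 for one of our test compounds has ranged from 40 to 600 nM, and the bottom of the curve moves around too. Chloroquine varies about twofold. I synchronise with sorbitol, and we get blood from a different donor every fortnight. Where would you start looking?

I'd start with parasite age at dosing and how fast your compound acts. Twofold variation in chloroquine is fairly normal, so the assay is basically working. A 15-fold spread with a moving bottom suggests a slow or stage-specific compound that leaves varying amounts of DNA behind.

First, overlay the five runs, normalised to vehicle as 100% and a fully killing chloroquine dose as zero. If the midpoints agree and only the fitted values differ, extend the dose range to define the plateau. Otherwise, work through these causes.

1. Starting stage may be drifting. One sorbitol treatment leaves rings spanning roughly 18 hours. Synchronise in two consecutive cycles and dose at a fixed time, or use Percoll-purified schizonts followed by sorbitol three hours later. Compare 72 and 96 hours, starting the longer plate at 0.1 to 0.2% parasitaemia. A lower floor and a large potency gain suggest slow action or delayed death.
2. The compound may be precipitating, degrading or sticking to plastic. Use single-use aliquots, dilute serially in DMSO, and keep final DMSO constant at 0.2% or less. Check the top wells for crystals, and stay with one Albumax or serum lot because protein binding shifts potency.
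3. Donor blood may be changing background and growth. White cell DNA raises the SYBR signal, so remove the buffy coat thoroughly or filter the blood. Keep haematocrit fixed and include uninfected cells from each donor, with and without compound. This moves to the top of the list if chloroquine's floor shifts in the same runs.

To separate these in one experiment, test fresh and old compound on early and late rings in two donors' blood, with chloroquine throughout. Smear the top-dose wells too. Dead parasites with a high signal point to background or residual DNA, while healthy ones mean incomplete inhibition.

If the floor still wanders, switch to flow cytometry with SYBR Green and MitoTracker Deep Red, and report maximum inhibition alongside the IC50.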